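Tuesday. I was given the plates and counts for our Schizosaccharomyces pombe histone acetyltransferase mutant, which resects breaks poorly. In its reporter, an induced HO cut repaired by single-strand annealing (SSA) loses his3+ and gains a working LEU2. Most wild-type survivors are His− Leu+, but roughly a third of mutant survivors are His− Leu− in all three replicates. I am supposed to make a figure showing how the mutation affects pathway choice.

A quick figure would label that third "end joining" and could announce a pathway switch that never occurred. Colonies can contain a perfect SSA product yet fail on the leucine-free replica, so I could be undercounting SSA by that entire third. Replicates would simply repeat the error, and extra incubation is no guarantee against it. Slow repair or marker silencing might be responsible, but the cause is unsettled.

The essential job is reading the DNA. I will mark the double negatives unassigned, recover at least 10–20 per strain from the nonselective plates, and amplify and sequence their junctions beside parental and Leu+ controls. Intact LEU2 with the intervening DNA gone means SSA. I will call end joining only where I see its junction, and a failed PCR stays unresolved.

For each strain, f is the fraction of tested double negatives with the SSA product. Then SSA among survivors = (His− Leu+ + f × His− Leu−) / all colonies, corrected for uninduced background. I will give f a binomial interval. Even a unanimous dozen leaves room for about a quarter of the class to be something else, so I need more if minor pathways matter.

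Next comes timing. I will measure cutting by qPCR across the HO site relative to an uncut locus, and product by qPCR across the rebuilt junction at several times, normalized to each strain's 24-hour value. I must read these curves together, since slower cutting delays product even after normalization.

I will also restreak confirmed SSA clones without leucine and wait longer. Recovery would suggest a lag or reversible silencing.

The figure gets separate panels for survival, timing and junction type. Fewer survivors and late product with normal junctions would support inefficient or delayed SSA. Evidence for this misscoring is limited, so my own sequences decide. If they match the phenotypes, the counts stay.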